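A neuroscientist would naturally assume that a saline injection is a non-event. But handling and the needle activate a mouse's amygdala, so labelling active neurons too soon inflates the control count and obscures the response to a painful injection. Waiting about five hours lets that background fade.

A pharmacologist might equally assume that injecting a poorly absorbed antibiotic spares a rat's gut. Yet injected vancomycin shifts bacteria-related metabolites much as swallowed vancomycin does, possibly by travelling in bile. In both cases, the control delivers some of the effect.

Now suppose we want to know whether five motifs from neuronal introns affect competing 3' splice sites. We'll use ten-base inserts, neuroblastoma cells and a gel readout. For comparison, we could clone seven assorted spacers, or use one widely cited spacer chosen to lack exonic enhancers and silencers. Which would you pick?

That cited spacer is our saline injection. If it moves splicing the way our motifs do, we'll dismiss them wrongly. And waiting won't rescue us, because every new transcript carries it.

Take the seven. A spacer can pass exonic screening and still hold an intronic element that suppresses the intron-proximal site, so a motif that ties with it may be just as active. Make the seven unrelated and length-matched, and screen them against conserved intronic motifs too. Run each in triplicate, because some shift splicing with no recognisable motif. Openly exclude any whose shift a motif predicts, and average the others for your baseline.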